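Read hastily, a zero on the rotating rod says that a rat with a spinal injury cannot stay on. But many trained rats never try. The score requires cooperation as well as motor ability, and so understates recovery.

A blank image can mislead in the same way. The copper pump ATP7A stains visibly mainly when gathered in the Golgi, so a variant scattered through the cell may be declared degraded although it is all there. In each case, something real goes unrecorded because a further condition isn't met.

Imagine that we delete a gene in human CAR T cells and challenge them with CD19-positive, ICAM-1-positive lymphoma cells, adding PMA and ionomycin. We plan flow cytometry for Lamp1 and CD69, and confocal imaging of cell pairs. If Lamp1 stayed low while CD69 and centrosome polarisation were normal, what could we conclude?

Secretory capacity is our motor ability, or our total protein. The further condition, corresponding to cooperation or Golgi concentration, may be a firm hold on the target. If so, announcing a fusion defect would put the fault too far downstream.

In mouse T cells, these drugs bypass receptor signalling without necessarily removing the need for integrins, and polarisation can survive an adhesion defect. The evidence is mixed across labs, and for CAR cells it is a suspicion to test. Imaging pairs won't settle it, because cells that never attached are left out.

Conclude only that the gene supports efficient degranulation and that bypass doesn't rescue it. Then compare drugs alone with drugs plus targets, with and without 10 µg/mL LFA-1 blocker. Count conjugates among all T cells, and test adhesion and pulling before accusing the granules.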